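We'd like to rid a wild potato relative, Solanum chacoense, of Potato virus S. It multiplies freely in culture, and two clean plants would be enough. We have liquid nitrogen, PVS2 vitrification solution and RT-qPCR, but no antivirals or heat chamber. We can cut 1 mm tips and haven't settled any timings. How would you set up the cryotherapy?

You'll have to tune a selective treatment months before you can see whether it has selected anything. The tempting stand-in is recovery, yet whatever rescues the most tissue probably rescues some that you meant to destroy. If infected cells next to the meristem come through the freeze, your best-looking timing will deliver only infected plants.

Aim instead for an exposure long enough to leave 3–5% regrowth. That target comes from sparse evidence in cultivated potato, where underexposure, modest overexposure and long exposure without freezing all fail, so it needs checking in your species.

After sucrose preculture, try 120, 135 and 150 minutes at 22°C, followed by an hour in liquid nitrogen. Count true shoots, and shift the range if necessary. Run several hundred tips at the chosen time. Assay each plant after three months, and believe a negative only if it holds after three more under glass.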